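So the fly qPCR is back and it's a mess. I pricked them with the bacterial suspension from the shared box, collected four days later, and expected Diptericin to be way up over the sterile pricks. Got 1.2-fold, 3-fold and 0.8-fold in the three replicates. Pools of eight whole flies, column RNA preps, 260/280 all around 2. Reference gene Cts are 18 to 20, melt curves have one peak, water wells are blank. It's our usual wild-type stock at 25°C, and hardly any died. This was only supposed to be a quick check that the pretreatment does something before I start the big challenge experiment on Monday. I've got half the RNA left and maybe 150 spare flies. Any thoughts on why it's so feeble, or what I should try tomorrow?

My best bet is that you sampled too late. Diptericin usually peaks around 6 to 12 hours after a Gram-negative prick, and can be well down by day four if the bacteria are cleared. Your RNA and qPCR controls look fine, so I'd leave the remaining RNA in the freezer for now.

The other main suspect is the shared suspension. Find out what's in it, because Diptericin reports Imd signalling, and something like Micrococcus luteus mainly induces Drosomycin through Toll. If that's what you used, run Drosomycin on your leftover RNA, since it stays up longer. An old, dilute or settled suspension could also deliver very little, so start a fresh overnight culture of E. coli or Ecc15 today.

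Tomorrow, pellet that culture and resuspend it at an OD600 of about 100 to 200. Set up unpricked, sterile prick, shared suspension and fresh culture groups, each with three pools of eight flies of one sex and similar age. Do the sterile pricks first, dip the needle before every fly, and freeze them at six hours. That uses 96 flies, leaving enough for sterile and fresh culture groups at 24 hours. Streak the shared suspension too, to see whether it's alive and pure.

Expect tens to hundreds of times the unpricked level, with a smaller rise from wounding alone. If both suspensions work, it was timing. If only the fresh one does, use fresh cultures from now on. If the controls are already high, suspect a dirty needle or an infected stock. If everything is low, try the primers on a colleague's known induced cDNA, then try another wild-type stock.

A strong six-hour response is enough to go ahead on Monday. It won't prove protection, but a flat Diptericin at day four doesn't rule that out either, so keep a sterile prick arm in the challenge.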